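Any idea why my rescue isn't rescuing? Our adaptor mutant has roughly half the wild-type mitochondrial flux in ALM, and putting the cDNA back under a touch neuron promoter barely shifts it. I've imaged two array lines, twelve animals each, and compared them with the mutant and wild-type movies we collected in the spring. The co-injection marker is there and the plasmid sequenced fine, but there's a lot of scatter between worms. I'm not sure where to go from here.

You can't yet tell that the rescue has failed, because the controls are from spring. Flux is sensitive to age, temperature, anesthetic and time on the slide, and a shifted baseline could hide a twofold effect. I'd first image wild type, mutant and both lines together, including array-negative siblings as your best mutant controls. Aim for fifteen to twenty L4s per group over three days, mounted identically, ideally without drug, and scored blind. If wild type has also dropped and array carriers beat their siblings, the rescue was working.

The next suspect is mosaicism, which would also explain the scatter. The co-injection marker doesn't tell you that the ALM you imaged carries or expresses the array. Add an SL2-linked fluorophore in a spare color to the construct and score only positive cells. Meanwhile, plot your existing animals individually, since a few near wild type among many mutant-like ones would hint at this.

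Dose comes third. Too much adaptor can disrupt transport by tying up motors and cargo receptors separately. If the brightest cells do worst, or the array lowers flux in wild type, reinject at 1 to 5 ng/µl with carrier DNA to 100 ng/µl and test three lines, or make a single-copy insertion.

If modest, confirmed expression still does nothing, try a genomic fragment with the native promoter. Rescue by that points to the wrong cDNA isoform, or a requirement earlier in development or in another tissue. Putting your cDNA under the native promoter separates those possibilities. If the genomic fragment also fails, consider a background mutation or dominant interference. Outcross, check heterozygotes and test a second allele, with CRISPR correction of the lesion as the decisive fallback.

Before injecting anything, also measure mitochondrial number and distribution along ALM. If the mutant affects those, they give you a steadier readout of rescue than a few minutes of flux.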